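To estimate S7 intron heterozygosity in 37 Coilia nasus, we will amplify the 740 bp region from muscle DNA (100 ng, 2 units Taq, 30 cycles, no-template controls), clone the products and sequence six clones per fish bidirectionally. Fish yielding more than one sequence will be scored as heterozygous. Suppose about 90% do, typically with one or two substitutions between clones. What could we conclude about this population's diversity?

At face value, 90% heterozygosity suggests a very diverse population. However, each clone preserves one molecule, including its Taq errors. At roughly 2–10 errors per 100,000 bases per doubling, 740 bases and about 20 effective doublings give 0.3–1.5 errors per clone. Six clones from a homozygote would then include differing sequences over 80% of the time, typically by a substitution or a few. Neither blanks nor bidirectional sequencing would expose this.

We should repeat with a proofreading polymerase and accept only alleles confirmed in independent PCRs, or check for double peaks by direct sequencing. The 90% could be entirely artefactual, so it does not establish high diversity.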